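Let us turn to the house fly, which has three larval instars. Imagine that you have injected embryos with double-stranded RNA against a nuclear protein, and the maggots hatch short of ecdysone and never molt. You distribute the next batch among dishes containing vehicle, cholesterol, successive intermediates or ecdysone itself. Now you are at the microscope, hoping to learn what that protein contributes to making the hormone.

Write down the last instar each maggot attains. Why? Because even broadly depleted enzymes, given extra cholesterol or 7-dehydrocholesterol, can get most animals through one molt. Count that as success and you will wrongly blame supply. Instead, divide each precursor's gain over vehicle in third-instar fraction by ecdysone's gain. Does cholesterol restore development completely? Think transport. Is there a cliff between neighboring compounds? The last bottleneck lies there. Is there a ramp? Suspect the entire pathway. These patterns come from a few Drosophila knockdowns, so check enzyme expression in your own animals' glands.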